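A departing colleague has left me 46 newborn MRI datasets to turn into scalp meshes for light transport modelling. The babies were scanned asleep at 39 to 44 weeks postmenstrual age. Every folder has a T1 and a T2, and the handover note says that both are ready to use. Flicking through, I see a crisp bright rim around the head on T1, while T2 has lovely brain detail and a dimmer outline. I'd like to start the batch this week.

That dim outline on T2 is what matters, because the outline is the very thing I'm extracting. If I pass both images to FSL Betsurf, the weaker edge may drag the fit away from the good one. That explanation is unproven, but adding T2 can almost double mean error in neonates and inflate the 95th percentile even more. My babies being at term won't protect them.

So I'll set aside cropped, blurred or swollen heads and threshold the T1s. For each candidate cutoff, I multiply the fractions of voxels above and below it by the squared difference between their mean intensities, and the highest score wins. Then I fill the mask along all three planes and keep a one-voxel shell.

Betsurf with only T1 will be my cross-check. I expect similar averages but bigger local blunders from it, which a mean below one voxel would conceal. Since none of this is widely tested, I'll trace a dozen heads spanning our ages and calculate nearest-boundary distances in each direction. If the means agree, the 95th percentiles and maxima will decide. T2 goes back in only if it measurably improves those surfaces.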